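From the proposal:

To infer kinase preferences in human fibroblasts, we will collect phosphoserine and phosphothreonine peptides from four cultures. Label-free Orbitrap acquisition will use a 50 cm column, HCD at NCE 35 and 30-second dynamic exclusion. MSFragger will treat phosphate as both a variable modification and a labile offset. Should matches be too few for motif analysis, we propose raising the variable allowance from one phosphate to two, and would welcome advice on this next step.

Reviewer's comment: The contingency devotes more of the search to an outcome that the method makes rare. Hypotheses of that kind earn few identifications, and their number probably drives up the score demanded at a fixed error rate.

The rare outcome in this case is phosphate remaining attached through high-energy collisions. I would not expect a second variable phosphate to rescue the yield, and its failure could persuade you that the cultures have nothing more to offer.

Please go the other way, to no variable phosphate at all. Hybrid searches keep pace at NCE 25, but at 35 a fully labile search finds roughly 15% more label-free matches. Specify labile offsets of 0, 79.96633, 159.93266 and 239.89899 on S, T and Y, which handle multiple phosphates, with delta mass localization and a fragment remainder of −18.01056. Hold FDR at 1%. Motifs require positions, and more matches don't guarantee better ones, so run PTMProphet in lability mode without the phosphoric acid loss, and count confidently localized sites.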